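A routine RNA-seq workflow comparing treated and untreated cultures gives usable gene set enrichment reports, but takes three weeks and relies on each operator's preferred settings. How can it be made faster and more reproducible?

Turn it into one version-controlled pipeline with agreed settings, so operators supply only reads and a sample sheet. Analysis should then take a day or two.

1. Time each stage of a recent project. If sequencing queues dominate, book regular slots or change provider, since automation won't recover that time.
2. Process reads with a fixed release of nf-core/rnaseq in containers. Salmon alone is fastest, while STAR is worth adding if you need alignments or coverage checks.
3. Freeze the genome, annotation and gene set versions, as updates alone can change results.
4. Script the statistics. A sensible default is DESeq2 with batch in the design, then fgsea on the Wald statistic, using Hallmark and Reactome sets of 15 to 500 genes, FDR 0.05 and a fixed seed. Choose limma with camera if false positives from correlated genes are the greater concern.
5. Set quality flags in advance, such as fewer than 20 million reads or mapping below 70%, and have someone review the PCA.
6. Generate a Quarto report that records results, settings and software versions, with a written reason for any override.

Before switching, rerun two or three old projects and confirm that two operators get matching results independently. If nobody can maintain code, a shared Galaxy workflow with fixed tool versions gives most of the benefit.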